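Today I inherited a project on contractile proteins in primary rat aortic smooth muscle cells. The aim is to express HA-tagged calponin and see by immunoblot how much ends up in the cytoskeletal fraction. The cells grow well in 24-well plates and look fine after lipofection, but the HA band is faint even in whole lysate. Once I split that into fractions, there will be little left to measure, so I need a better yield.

Shopping for another lipid would address only delivery. Primary vascular cells also seem to shut down plasmid expression after detecting DNA in the cytosol, through cGAS–STING and then TBK1/IKKε. More plasmid may not overcome that, so I'll block the kinases for the first day.

For smooth muscle, I should plate 15,000 cells/cm² in full growth medium and use 100–200 ng DNA per well. MRT67307 goes in at about 2–5 µM right before the Lipofectamine 3000 complexes. BX795 at similar concentrations is an alternative in this cell type. The complexes can stay overnight, whereas endothelial cells would need a rinse at 4 hours. Any medium change before 24 hours must include fresh inhibitor, since a short pulse won't do. Then I'll wash, allow a drug-free day, and fractionate at 48 hours.

The evidence is limited, and I can't assume that the four- to fivefold endothelial gain carries over to my rat cultures. I'll blot a pilot spanning zero to 5 µM at both DNA amounts and choose the gentlest condition that suffices. Empty-vector cells get matching treatment, and I'll check that the tagged calponin decorates actin filaments normally.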